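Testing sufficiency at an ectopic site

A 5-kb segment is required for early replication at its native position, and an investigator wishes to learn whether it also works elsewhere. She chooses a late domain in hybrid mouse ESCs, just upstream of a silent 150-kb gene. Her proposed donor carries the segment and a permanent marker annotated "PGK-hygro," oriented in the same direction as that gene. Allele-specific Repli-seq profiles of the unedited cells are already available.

The annotation "PGK" omits the species, and for a permanent marker the species matters. The mouse promoter can partially advance a late domain without any test segment, so a simple comparison with unedited cells may mislead. The human promoter is normally neutral when its transcript is short. The investigator should identify hers by sequence and install human PGK if necessary.

She should also terminate the marker and reverse it, provided no long gene lies the other way. Transcription running into the 150-kb gene could advance timing with either promoter.

Neutrality is not assured at an untested site, so she needs two heterozygous lines, one with the segment and one with the marker alone. For each, the shift is the between-allele difference in log2(early/late) minus its parental value, assessed across replicates in 50-kb bins and domain-wide. The marker alone should produce none, and multi-fraction Repli-seq makes that conclusion firmer.

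Allele-resolved nascent RNA from both lines will expose readthrough. A shifted control calls for redesign or excision, and segment-induced transcription calls for marker removal before sufficiency is claimed.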